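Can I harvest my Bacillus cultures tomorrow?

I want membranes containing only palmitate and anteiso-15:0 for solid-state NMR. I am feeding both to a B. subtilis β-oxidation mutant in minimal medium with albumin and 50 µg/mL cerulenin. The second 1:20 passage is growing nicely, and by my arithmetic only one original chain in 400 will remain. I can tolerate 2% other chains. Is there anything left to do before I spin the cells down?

Yes, you need to measure the fatty acids, and you should expect to keep passaging. Your one in 400 counts inherited chains and assumes that synthesis stopped completely at the first dose. Healthy growth cannot confirm that. Residual synthesis might replenish native chains while the cells adapt, although that explanation is untested.

Budget five to eight passages for clearance and adaptation, diluting 1:20 whenever the OD600 reaches 0.8–1.0. That range rests on limited evidence in heavy water, so let your own measurements decide.

At every passage, prepare fatty acid methyl esters and run GC/MS. Add up the native species you never fed, particularly the iso-branched chains and anteiso-17:0. Harvest once they fall below your 2% limit, and analyze the harvest too, since cells choose their own ratio of the two supplied chains.

Alongside each passage, inoculate a flask containing fresh cerulenin but no fatty acids. If it grows, your block has failed. If it stays clear, slow synthesis is still possible, so keep running GC/MS. Should the native peaks level off, titrate your cerulenin again.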